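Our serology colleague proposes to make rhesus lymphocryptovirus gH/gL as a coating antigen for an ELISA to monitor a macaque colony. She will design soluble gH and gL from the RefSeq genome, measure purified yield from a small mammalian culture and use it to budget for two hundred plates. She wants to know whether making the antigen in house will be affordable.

A pilot is the right basis for the budget, provided that it uses the best-supported starting construct. With RefSeq gH, she risks rejecting an affordable assay or paying for needless culture volume.

The gH of NC_006146.1 carries a short in-frame replacement near residue 614 relative to PX501811, an infectious clone of the same strain. It looks like a normal, complete gene and would pass routine insert verification. Its expression from mammalian constructs, however, is reported to fall far below that of the clone's version. The size of any penalty for soluble gH made with gL is not settled, so she cannot simply apply a correction factor.

She should align her translated gH design with PX501811, examine the residues around 614 and adopt the clone's version before synthesis. There is no need to discard the whole reference, since most of its other genes show no significant discrepancy, and it remains a reasonable starting point for gL. The plan should go ahead with PX501811 gH, costed from that construct's measured yield.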